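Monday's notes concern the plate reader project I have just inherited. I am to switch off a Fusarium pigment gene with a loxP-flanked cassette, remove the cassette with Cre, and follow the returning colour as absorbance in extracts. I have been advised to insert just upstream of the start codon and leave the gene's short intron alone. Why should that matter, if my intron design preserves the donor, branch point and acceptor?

Cre leaves 34 bp of loxP behind, and in a short Fusarium intron this scar can substantially impair the gene despite intact splice signals. The reason is unsettled: its inverted repeats might fold near the branch point and hinder splicing, or the added length might be responsible. An upstream insertion spares the intron either way and allows much better recovery. Results differ between labs, so I will read wild-type extracts alongside. I will insert 7 bp before the start codon, expect colour largely to return, and try another site if it falls short.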